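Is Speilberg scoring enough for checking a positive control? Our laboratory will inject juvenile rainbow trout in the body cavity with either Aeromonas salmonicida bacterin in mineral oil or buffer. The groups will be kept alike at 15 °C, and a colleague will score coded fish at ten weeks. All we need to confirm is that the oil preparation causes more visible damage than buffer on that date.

The Speilberg scale mainly grades adhesions, and prominent, persistent adhesions are just what a mineral-oil vaccine produces in trout. It suits your question well.

The scale causes trouble when someone takes a low score as proof that a vaccine is harmless. Roughly three weeks after a water-based injection of this bacterin, trout often carry single pigment spots without adhesions, and if the vaccine contains CpG, most have abdomens distended by fluid. Their scores remain low regardless. A claim of good tolerance therefore needs separate pigment and fluid records from early and late examinations.

You are using mineral oil and asking only whether it does more visible damage than buffer. Its adhesions will still be there at ten weeks, and unrecorded pigment or fluid could not cancel them. Extra grades or an earlier sampling aren't needed to answer that.

Have your colleague give every coded fish its 0–6 score, then reveal the codes and compare the two groups. If the oil group scores clearly higher, accept it as your positive control.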